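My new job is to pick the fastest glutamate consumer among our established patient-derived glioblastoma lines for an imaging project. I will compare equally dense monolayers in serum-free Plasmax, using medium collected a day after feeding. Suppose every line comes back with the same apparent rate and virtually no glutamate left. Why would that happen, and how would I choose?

These monolayers exhaust roughly 100 µM glutamate in around 3 hours, so the tie would reflect equal rations. SLC1A2 might carry it, but so might another transporter, such as SLC1A3. Other labs' results are mixed, so I'll check our lines at 0, 1, 3 and 24 hours against coated blanks. If the cells drain it early, I'll sample repeatedly within 3 hours, which is working practice without head-to-head validation against endpoints. Then I'll choose the line with the steepest blank-corrected initial decline per milligram of protein.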